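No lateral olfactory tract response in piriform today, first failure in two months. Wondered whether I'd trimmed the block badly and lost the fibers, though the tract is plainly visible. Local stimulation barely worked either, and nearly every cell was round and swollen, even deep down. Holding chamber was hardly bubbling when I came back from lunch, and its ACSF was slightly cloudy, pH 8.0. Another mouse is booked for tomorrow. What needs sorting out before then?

The carbogen supply to the holding chamber needs fixing first. Weak bubbling starved the slices of oxygen and let CO2 escape, which explains pH 8.0 and the cloudiness, most likely precipitated calcium salts. Bad trimming wouldn't cause swollen cells throughout or poor local responses, so I can leave the blocking alone.

Today I'll check the cylinder pressure and confirm it's 95% O2 and 5% CO2, swapping it if low. If there's plenty, I'll follow the line from the regulator, looking for kinks, testing joints with soapy water and asking whether anyone changed a shared outlet over lunch. Good flow with the bubbler removed means the stone is clogged and needs replacing. Then I'll run the chamber for an hour or two with all the usual lines open, to confirm that ACSF stays clear and at pH 7.3 to 7.4 at holding temperature.

Today's ACSF gets discarded. The chamber needs a dilute acid rinse to remove deposits, plenty of deionized water and fresh netting if it's crusted. Tomorrow I'll make new solution, gas it for 15 to 20 minutes before adding calcium, and check pH and osmolarity against my usual values, around 300 mOsm. If it stays alkaline despite good bubbling, I should suspect the bicarbonate amount or gas mixture and correct that rather than titrate. Cloudiness that persists in an acidified sample would suggest contamination instead, calling for new stocks and tubing.

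I won't start on the mouse until the chamber has held its pH for half an hour. If it can't, I'll borrow a cylinder and regulator or move the booking. After recovery, I'll check the first slice for smooth, healthy cells at depth and a local response before trying the tract. Only healthy tissue with no tract response would put trimming back under suspicion. I'll also check the bubbling every half hour and get someone to look in over lunch.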